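A reporter's messenger RNA can hold steady while its protein drops, simply because a prime editor's nicking enzyme has been sent to the gene. No edit is required, and the mechanism is unknown. A non-targeting control overlooks this, as any control overlooks the side effects of a step that it skips. That brings me to your proposal.

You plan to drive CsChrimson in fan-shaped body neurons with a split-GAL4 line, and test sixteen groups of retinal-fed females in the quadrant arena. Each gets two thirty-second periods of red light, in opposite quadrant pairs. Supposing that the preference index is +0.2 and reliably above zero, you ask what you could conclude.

Zero also skips the procedure, so a departure from it mixes the intended effect with the incidental ones. Your preference index is like the protein loss, activation is the edit, and illuminating these transgenic flies is the targeting. You could announce approach neurons that do nothing.

For now, you could say only where the flies stood. Empty split-GAL4 flies carrying the effector can themselves favour red light, even when empty conventional GAL4 flies don't. We have little evidence on how widely this holds, and none establishing why.

Please cross both empty hemidrivers to your effector stock, match retinal, rearing and light, and alternate their groups with yours. Claim approach only if your line reliably exceeds them. Should they also score +0.2, you'd have no evidence of approach, and a line scoring zero would be the one to pursue, for avoidance.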